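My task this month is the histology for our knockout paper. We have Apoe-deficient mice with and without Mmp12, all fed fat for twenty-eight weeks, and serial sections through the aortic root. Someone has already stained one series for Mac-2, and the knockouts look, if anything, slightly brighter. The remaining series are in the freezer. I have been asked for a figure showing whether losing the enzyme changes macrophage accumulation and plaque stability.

The deleted enzyme, MMP12, cleaves galectin-3, and galectin-3 is the very protein that Mac-2 staining detects. Removing it can raise the proportion of macrophages that stain even as their number drops. These are also old plaques, so a majority of the macrophages in my controls might be unlabelled. The brighter knockouts could actually contain fewer macrophages, and scoring blind would not reveal it.

Above all, then, I need CD68 on a frozen series. That becomes the main panel and my measure of accumulation.

I will put galectin-3 and a nuclear stain on the same slides and count each plaque from edge to edge, taking three to five sections from every mouse. Cells with both markers, divided by all cells with CD68, give me that mouse's f. It gets its own panel, labelled as phenotype.

Next I will compare f between genotypes and see whether the numbers hang together. The knockout-to-control macrophage ratio should be about the Mac-2 ratio times f(control)/f(knockout). If f were 0.3 in controls and 0.5 in knockouts, identical staining would mean about 0.6 times the macrophages. Because this mixes areas with counts, it only checks the CD68 result. The fractions must be mine, too, as published ones rest on few animals and may not carry over to our antibody, threshold or vessel.

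I also need to see how much CD68 coincides with smooth muscle actin, given that smooth muscle cells can take on CD68. Some lose their actin, and we have no lineage tracing, so I will leave their origin open.

For stability, I will measure collagen, smooth muscle and necrotic core before writing anything. Meanwhile, the draft axis will read "Mac-2-positive area", and the legend will say that overall macrophage content has yet to be determined.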